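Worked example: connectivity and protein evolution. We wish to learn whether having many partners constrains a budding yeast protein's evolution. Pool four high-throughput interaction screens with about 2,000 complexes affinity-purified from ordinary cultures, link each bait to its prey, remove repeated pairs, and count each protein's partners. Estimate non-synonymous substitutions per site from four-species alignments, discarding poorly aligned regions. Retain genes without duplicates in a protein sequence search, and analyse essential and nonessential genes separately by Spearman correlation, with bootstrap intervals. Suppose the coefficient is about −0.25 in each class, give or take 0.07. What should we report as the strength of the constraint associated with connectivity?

The complexes came from ordinary cultures, where abundant proteins are more readily recovered and identified as prey, so they collect more recorded partners. Abundant proteins also evolve slowly, and expression is among the strongest predictors of evolutionary rate in yeast. Neither removing duplicates nor splitting by essentiality breaks this link, and bootstrapping measures only sampling error.

Is the effect large enough to matter? As a rough illustration, suppose abundance correlates at +0.35 with partner count and −0.55 with substitution rate. That alone would produce a correlation near −0.19, leaving a partial correlation of only about −0.07. Abundance could therefore account for most of our signal.

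We should report −0.25 ± 0.07 as an unadjusted association that probably overstates any constraint from connectivity. To estimate that constraint, repeat the analysis controlling for protein abundance and mRNA level, and examine any two-hybrid data separately, since they depend less on native abundance. Noisy expression measurements will leave some confounding even then. The independent contribution of connectivity may be small or absent.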